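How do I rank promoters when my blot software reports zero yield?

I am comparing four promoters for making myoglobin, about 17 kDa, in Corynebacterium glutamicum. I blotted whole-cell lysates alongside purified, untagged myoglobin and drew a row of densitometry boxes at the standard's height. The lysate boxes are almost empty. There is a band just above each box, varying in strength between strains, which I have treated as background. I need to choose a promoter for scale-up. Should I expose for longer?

A pattern like this can arise when everything else in a lysate slows a small protein during electrophoresis. The product then sits above the identical purified protein, and boxes drawn at the standard's height miss it. Your background may be your myoglobin, so establish its position before ranking anything. A longer exposure will not fix misplaced boxes.

1. Grow the parent without the myoglobin gene under the same conditions as your four strains. Prepare lysates at equal cell equivalents.
2. Put purified myoglobin into some of the parent lysate, then add sample buffer. Use enough to resemble your candidate bands in strength.
3. Load pure myoglobin, the spiked parent, your test lysates and the plain parent next to one another. In future projects, start with this layout.
4. Measure how far the spiked band sits from the pure one. That distance is due to lysate, since the protein came from the same tube. Repeat the run to learn how much mismatch to tolerate.
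5. Accept bands that line up with the spiked parent and are absent from the plain parent. They may be a little high, but should still be near the expected mass.
6. Box those bands and compare their background-subtracted signals within the detector's linear range.

If the alignment is unconvincing, add myoglobin to a test lysate. Getting one darker band favours a lysate effect. Getting a doublet every time points to a real difference, such as processing or degradation. Another check is to mix a fixed amount of standard with progressively less parent lysate and watch whether the gap closes.

All this requires your standard to be the same mature protein your strains make. A tagged version could run a couple of kilodaltons higher even after spiking. Also, the slowing is known from just one protein, CfaB, in one laboratory's gels, so rely on your spiked lane to show whether myoglobin does it.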